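When can you trust something to stay where you left it? An aphid sits securely with its mouthparts in a leaf. Pour liquid nitrogen on it to preserve that position for microscopy, and you are liable to sweep it off, mouthparts and all.

A freshly layered filter coating looks secure too. Store it in water without first drying it briefly, and pieces can drift away, probably because it never settled closely onto its support. Each attachment meets a demand that its earlier success never tested.

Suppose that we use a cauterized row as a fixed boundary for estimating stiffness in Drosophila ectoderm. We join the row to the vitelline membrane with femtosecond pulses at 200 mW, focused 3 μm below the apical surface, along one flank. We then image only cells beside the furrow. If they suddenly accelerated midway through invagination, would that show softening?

The row is our aphid or coating, and tissue traction supplies the disturbance. If the row comes loose outside our field of view, cells speed up, and a model with a fixed boundary reports softening that never occurred.

At this depth, we should expect exactly that. Practical experience shows that anchors placed 2–5 μm into the cells resist and then detach. For one that outlasts invagination, focus at the junction of epithelium and membrane. Make the row there, widen the field to include it, and draw a kymograph across it. If it starts travelling ventrally, end the fit at that frame or remove the fixed boundary from the model.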